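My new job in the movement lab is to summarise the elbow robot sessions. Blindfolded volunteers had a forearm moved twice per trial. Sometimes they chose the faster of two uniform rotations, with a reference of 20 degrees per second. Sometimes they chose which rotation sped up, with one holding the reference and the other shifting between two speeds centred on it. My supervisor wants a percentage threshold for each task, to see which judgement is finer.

I need to pick the numerator carefully. A shift from 18 to 22 finishes just 2 above the reference, and someone could answer from that difference without feeling any acceleration. I should call that 10%. The entire shift would read as 20%, or 22% of its starting speed.

Counting the entire shift makes equal sensitivity look roughly 1.4 to 2 times worse, depending on strategy. I'll therefore fit against (final speed − 20)/20, fit uniform trials against (test speed − 20)/20, and compare thresholds at identical accuracy. Entire shifts get their own labelled column.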